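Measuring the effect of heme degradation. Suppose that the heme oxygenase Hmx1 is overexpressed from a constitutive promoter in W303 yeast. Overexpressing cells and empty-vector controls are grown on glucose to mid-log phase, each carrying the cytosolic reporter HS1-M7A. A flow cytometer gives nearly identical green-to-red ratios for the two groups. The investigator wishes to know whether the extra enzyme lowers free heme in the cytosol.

First establish the strain's HAP1 genotype, because it determines which sensor can register a loss. M7A owes its reputation as a mid-range reporter to S288C derivatives, whose Hap1 is partly disabled by a transposon. Functional Hap1, as found in W303, induces heme-binding proteins and cytosolic catalase. The catalase appears to account for much of the effect, by removing peroxide that would mobilize heme. Free heme is consequently low, and M7A is usually almost unoccupied before any manipulation. Identical ratios could thus occur whether or not Hmx1 depletes the pool.

Next, select the sensor for the expected direction of change. With functional Hap1, the tighter-binding HS1 is about 70% occupied and has room to report a decrease, while M7A is suited to substantial increases. With defective Hap1, HS1 is saturated and M7A serves for moderate changes either way.

Calibrate each sensor in each strain. Let R be eGFP/mKATE2, measure R_empty in heme-depleted cells, and measure R_full in permeabilized cells saturated with hemin. Then apply the following relation.

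Occupancy = (R − R_empty)/(R_full − R_empty)

Before committing, read both sensors in the control strain and retain the one whose available range most clearly exceeds replicate variation. This pilot matters because the W303 baselines are thinly supported, the case for HS1 is an inference from them, and M7A occasionally starts well above its floor. Other media and growth phases require their own pilots. An unexpectedly high value should prompt a check of peroxide exposure and catalase activity.

A nearly empty M7A alongside a well-loaded HS1 is normal and does not indicate heme deficiency. Given that pattern, repeat the overexpression comparison with HS1. Report the difference in occupancy, which avoids assumptions about affinity and oxidation state, and determine total heme by a separate assay, since it can move opposite to the free pool.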